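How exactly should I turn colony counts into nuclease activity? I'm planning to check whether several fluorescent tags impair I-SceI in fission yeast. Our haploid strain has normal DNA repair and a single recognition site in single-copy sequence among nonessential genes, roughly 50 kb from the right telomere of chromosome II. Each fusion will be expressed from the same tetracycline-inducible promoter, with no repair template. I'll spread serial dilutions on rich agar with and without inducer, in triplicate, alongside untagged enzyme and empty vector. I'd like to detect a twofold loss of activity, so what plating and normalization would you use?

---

What would a missing colony mean? The usual logic is that repeated cutting kills a haploid cell, so survival falls as activity rises. Could the inducer or protein overexpression also kill cells? The empty vector covers the inducer, and I expect protein toxicity to be the smaller problem.

Could a cell be cut and still form a colony? Here I think it could. The site lies near a chromosome end, among nonessential genes. Losing the distal 50 kb need not be lethal. The broken end must still be stabilized, but resection has room to run before it reaches anything essential. A new telomere or recombination with another chromosome end could rescue the cell. The site would then be gone, and the colony would look like one that was never cut.

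Does the single-copy sequence rule that out? No. It limits homologous repair right at the break, but not loss of the tip. Does omitting a template help? Only partly, since an uncut sister can also supply one. I cannot predict the rescue frequency, but it could make a fully active enzyme look weak.

What if killing is efficient after all? Plates still give the enzyme days to act. A fusion with half the activity may eventually cut nearly every cell. Triplicates cannot recover that lost rate information.

So I am fairly confident that no plating normalization will reliably resolve a twofold loss. I would induce in liquid and sample at zero and at several early times. Run qPCR across the site, normalized to a locus on another chromosome and then to time zero. Compare each initial rate of intact-site loss with the untagged enzyme, using three independent cultures and empty vector as baseline. As one precaution, measure enzyme levels so that poor expression is not mistaken for poor cutting. Report induced over uninduced colony counts only as survival.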